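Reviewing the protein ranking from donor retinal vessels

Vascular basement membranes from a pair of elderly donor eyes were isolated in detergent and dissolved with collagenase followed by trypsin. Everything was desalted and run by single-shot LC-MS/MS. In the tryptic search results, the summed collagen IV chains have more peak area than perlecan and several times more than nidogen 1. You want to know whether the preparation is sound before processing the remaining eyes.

This ranking is normal, so do not add more collagenase on its account. Although the search misses cleaved helical fragments, collagen IV stays prominent in a whole digest, probably because its resistant NC1 domains yield strong tryptic peptides.

Divide the summed collagen IV area by the total matrix area, leaving out cellular proteins. Expect roughly an eighth to a fifth, with α1 about twice α2. These guides rest on limited evidence, so set tolerances from your replicates. If collagen IV is ever weak, check for undissolved material and inspect its NC1 peptides.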